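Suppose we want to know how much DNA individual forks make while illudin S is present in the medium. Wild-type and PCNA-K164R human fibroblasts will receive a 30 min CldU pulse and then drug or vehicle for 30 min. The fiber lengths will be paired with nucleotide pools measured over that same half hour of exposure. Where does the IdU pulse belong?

A track's length equals the fork's average speed during the pulse multiplied by the pulse duration. It therefore reports only the interval labeled.

In a fibroblast line where the K164R defect is slight just after illudin S and significant 3 h after washout, it follows that a test of damage tolerance needs the later interval.

Here, however, the quantity sought is synthesis during exposure, which a later pulse cannot record. With equal pulses, IdU length divided by CldU length gives that synthesis relative to baseline. Add IdU together with the drug or vehicle, directly after CldU.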